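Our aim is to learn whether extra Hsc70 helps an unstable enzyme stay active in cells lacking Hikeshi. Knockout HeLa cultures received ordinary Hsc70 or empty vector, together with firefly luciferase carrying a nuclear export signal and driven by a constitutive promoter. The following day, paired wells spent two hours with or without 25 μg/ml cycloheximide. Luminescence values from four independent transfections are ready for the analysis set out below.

These readings arise from enzyme that remains active after translation stops. Cycloheximide prevents replacement, so the treated well shows how much activity survives relative to its untreated partner.

Ordinary Hsc70 can mislead in Hikeshi knockouts when luciferase is standing in for a nuclear event, such as repression of HSF1. The chaperone then has poor access to its intended target but may still alter the light by acting on the enzyme. Here the luciferase is constitutively expressed and exported to the cytoplasm, and its survival is the very thing being asked about. Chaperone and target already share a compartment, so the ordinary construct is appropriate and needs no nuclear localization signal.

We will proceed with the standard analysis. After subtracting background, we will calculate retention as treated light divided by untreated light and average technical replicates within each transfection. We will report the mean paired difference between Hsc70 and vector, with a 95% confidence interval. Higher retention will be read as better preservation of active cytoplasmic enzyme.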